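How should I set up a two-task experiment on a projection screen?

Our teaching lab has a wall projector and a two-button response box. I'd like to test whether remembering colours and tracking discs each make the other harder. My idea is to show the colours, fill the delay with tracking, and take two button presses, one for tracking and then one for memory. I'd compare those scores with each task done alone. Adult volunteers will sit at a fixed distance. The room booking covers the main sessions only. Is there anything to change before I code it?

A tracking task sandwiched between studying colours and reporting them often keeps its accuracy while memory loses out. Taking the tracking answer first or equating difficulty does not remove this imbalance. Both tasks do lose accuracy, typically by about 10 to 20 percentage points, when they begin together, are probed together and require only one answer. Code that version.

1. Tailor each task separately to each volunteer, aiming at 70% correct and expecting around 75% once they are practised. Fix disc speed first (2–20 degrees per second). Then fix the colour count (3–7), with discs travelling at the chosen speed. Allow 50 broadly spread trials plus 50 near threshold for each task.
2. Put everything up at once for about 1.2 seconds on a grey background: the colours, ten black discs, and white rings around the five to be tracked.
3. Switch off the rings and make the memory discs white. They stay put while the tracking discs move for several seconds. Nothing should come within 2.5 degrees of anything else.
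4. Halt the discs and present the two probes at the same moment. One is a ring on a disc, which is a target in 50% of trials. The other is the colour array, which contains one new colour in 50% of trials.
5. Now randomly ask either "Was this a target?" or "Did a colour change?" Take one press. This is the step to protect, so give no earlier hint of which question is coming.
6. Add blocks that look identical but require just one task. Budget about 250 answers from each volunteer for every combination of task and load.
7. Model correctness by logistic regression on task, load and their interaction. With s as single-task accuracy and d as dual-task accuracy, the cost is ln[s/(1−s)] − ln[d/(1−d)]. Fit each person as well as the group, since averages can obscure tracking costs.

Losses on both sides cannot tell you that the tasks use the same storage. With no room time for a pilot, run this design and state your conclusion in terms of general interference.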